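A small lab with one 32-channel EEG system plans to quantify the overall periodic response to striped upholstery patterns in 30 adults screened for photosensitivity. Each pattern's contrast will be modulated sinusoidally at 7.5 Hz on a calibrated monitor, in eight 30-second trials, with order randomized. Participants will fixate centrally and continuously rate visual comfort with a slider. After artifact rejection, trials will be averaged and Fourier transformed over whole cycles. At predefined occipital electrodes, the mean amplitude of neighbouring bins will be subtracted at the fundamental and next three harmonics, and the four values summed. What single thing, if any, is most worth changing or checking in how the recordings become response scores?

Your 30-second trials contain 225 cycles and give bins about 0.033 Hz wide, so the responses at 7.5, 15, 22.5 and 30 Hz each compete with only a narrow slice of background EEG. Averaging eight trials reduces that noise amplitude by nearly another factor of three. Alpha lies close to the fundamental, but it is spread over many bins and is not locked to the stimulus, so averaging and neighbour subtraction should largely remove it. Slider movements are slow and likewise unsynchronized, and mains interference lies well above your highest harmonic.

Averaging before the transform could cancel real signal if trials were misaligned. However, onset jitter of 2 ms would cost less than 1% at the fundamental and about 7% at 30 Hz, which usually contributes little to the sum. Ordinary stimulus triggering is adequate, and any such loss would be similar across patterns.

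Spectral leakage could be larger. A monitor running at 59.94 Hz but treated as 60 Hz would displace the fourth harmonic by almost a bin. Your transform over whole cycles disposes of this, since a window spanning whole displayed cycles puts every harmonic on a bin centre.

That leaves the sum itself. Different stripes may distribute their responses differently among harmonics, which would make the fundamental alone misleading, but summing captures those contributions without letting their phases cancel. Noise does add a positive floor to each amplitude, and you subtract that before it can accumulate. The subtraction slightly underestimates real responses, by up to roughly the noise floor, but visible stripes modulated at this rate should drive occipital responses well above it. Harmonics beyond 30 Hz are likely to add only a small remainder.

None of these effects looks large enough to distort your comparison of overall periodic responses, so I would score the recordings as planned.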